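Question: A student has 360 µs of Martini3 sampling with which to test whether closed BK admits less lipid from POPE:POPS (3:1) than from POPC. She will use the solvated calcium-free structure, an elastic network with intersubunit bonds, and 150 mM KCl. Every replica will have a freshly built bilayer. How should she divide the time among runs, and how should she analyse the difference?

Model answer: Pseudoreplication is the obvious danger, but building each bilayer afresh gives her independent runs. More important is that all the runs share a restriction on movement, although the process under study involves movement. Replication measures scatter within the states that a model can reach. If a relevant state is out of reach, more replicas merely sharpen the estimate for a different one.

The relevant state here is the narrowed, dewetted pore usually seen in atomistic simulations. In Martini3 the cavity can stay hydrated, possibly because the network keeps its lining from rearranging. Six ordinary replicas per membrane could thus show sparse entry and a convincing deficit in POPE:POPS, which she would attribute to the closed channel. Yet the limited evidence for BK is that a dry pore holds much more lipid, with almost no such deficit.

Hydration must therefore be a factor in the design, since it can control both occupancy and the existence of a composition effect. She should cross the two membranes with wet and dry pores, giving each combination three 30 µs replicas. The dry pore is made by deleting cavity water and applying V = ½k(R − r)² to water beads at distances r < R from the cavity centre. She should start with R = 1.1 nm and tune R and k until the cavity alone stays dry. All twelve runs need backbone restraints near 1 kJ/mol/nm². She should then verify each state by counting water, tally headgroups and tails, and report two composition differences, one wet and one dry, each with errors across replicas.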